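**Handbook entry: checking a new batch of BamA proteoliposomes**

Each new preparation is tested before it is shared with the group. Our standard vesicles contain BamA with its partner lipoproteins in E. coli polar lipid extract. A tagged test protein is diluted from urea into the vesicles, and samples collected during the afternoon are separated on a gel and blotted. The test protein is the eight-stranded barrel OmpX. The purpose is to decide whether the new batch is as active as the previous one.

1. Keep the polar extract, because it supports BamA-catalysed barrel folding while limiting spontaneous folding.
2. Confirm the test protein. Extract is a problem for CdiA self-cleavage, where BamA apparently serves only as a dock and DMPC is the lipid to start with. OmpX uses BamA's folding activity, so no change is needed.
3. Run the new batch, the previous batch and empty vesicles together to separate activity from background.
4. Leave samples unboiled to preserve folded barrels, and calculate folded/(folded + unfolded). Release the batch if its time course matches the previous one.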